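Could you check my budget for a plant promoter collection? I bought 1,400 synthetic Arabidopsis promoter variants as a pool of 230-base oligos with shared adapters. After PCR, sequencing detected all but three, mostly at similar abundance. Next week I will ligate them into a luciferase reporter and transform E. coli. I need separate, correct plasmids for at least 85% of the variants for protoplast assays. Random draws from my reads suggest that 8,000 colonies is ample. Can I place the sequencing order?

Your reads were collected before ligation, while your colonies will come after ligation, transformation and plating. Together those steps can change abundances more than PCR does, even with matched lengths and adapters. Your simulation therefore describes the best case, and it could be high by tens of percentage points. Hold the order, and for now make sure the project could cope with getting about 700 promoters.

Start by making far more than 8,000 independent transformants, checking the yield by dilution plating. Use a short recovery in broth, because a long one pads the count with siblings.

Next comes the measurement that should set your budget. Put some plates aside for picking and wash the colonies off a representative remainder, collecting many times 8,000. Extract the plasmids and sequence them with as little PCR as possible. Subsample these reads and your earlier ones to the same depth. If the counts correlate weakly, promoters disappear or the Gini coefficient climbs, cloning has skewed the collection.

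Meanwhile, send about 48 single colonies for sequencing. They cannot tell you how complete the library is, but they give you the share of picks that are pure and readable, u, and the share of those without errors, q.

For each promoter, take its frequency p in the plate wash and compute 1 − (1 − u·p·q)^N. Average across all 1,400, including zeros for those you did not detect, and find the number of picks N that reaches 0.85. If the curve stalls below that, spend the money on an independent cloning or a small new pool of the missing promoters. Additional colonies would mostly repeat the common ones.

Finally, submit clones in batches and track distinct correct promoters against colonies picked. Update the forecast if you fall behind, and quit when remaking a promoter becomes cheaper than finding it.

Your pool may well clone evenly. There is too little evidence for a standard correction, and the plate wash will tell you where you stand.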